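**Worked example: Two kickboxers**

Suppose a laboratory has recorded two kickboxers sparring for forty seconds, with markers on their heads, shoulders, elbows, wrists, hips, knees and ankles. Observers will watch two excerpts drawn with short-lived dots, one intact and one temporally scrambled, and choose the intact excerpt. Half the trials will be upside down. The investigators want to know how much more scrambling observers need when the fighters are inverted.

Put the joints of each limb out of step with one another. Delaying a whole leg preserves a natural kick, so the fighter probably still looks human. That scheme produces similar thresholds in both orientations and conceals the cost being sought.

Show three random limbs per fighter, without the head, in both excerpts. Select the excerpts independently, each lasting S = 1.5 seconds. For scrambling strength k, draw three offsets within ±kS/2. At k = 0.4, for example, they might be −0.2, +0.05 and +0.25 seconds. Allocate these randomly to one leg's hip, knee and ankle, then reallocate the same numbers afresh within each remaining limb. Read each joint's position at the current time plus its offset.

Vary k with separate upright and inverted staircases, and estimate the 75 percent correct points. Expect observers to need about twice as much scrambling when both excerpts are inverted. For a matched control, apply one of the three offsets to each complete limb at the same duration. Both control thresholds should lie near the inverted threshold from the main task.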